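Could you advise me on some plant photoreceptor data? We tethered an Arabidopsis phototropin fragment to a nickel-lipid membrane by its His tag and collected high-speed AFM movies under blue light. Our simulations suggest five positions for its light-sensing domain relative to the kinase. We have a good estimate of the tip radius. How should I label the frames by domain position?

Most people would pick the best-correlating static simulated image. However, your protein can wobble between lines, and its frayed silhouette can make the wrong conformation win. Knowing the tip and limiting tilt won't cure that.

First, generate training scans one line at a time, jittering position, tilt and rotation independently each time. Be generous, because underestimating distortion is the costlier mistake. Next, teach one network both to label these scans and to reconstruct their undistorted versions. Finally, classify your frames before fitting any orientations. Real-data evidence remains slim, so confirm that the network attends to the light-sensing domain.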